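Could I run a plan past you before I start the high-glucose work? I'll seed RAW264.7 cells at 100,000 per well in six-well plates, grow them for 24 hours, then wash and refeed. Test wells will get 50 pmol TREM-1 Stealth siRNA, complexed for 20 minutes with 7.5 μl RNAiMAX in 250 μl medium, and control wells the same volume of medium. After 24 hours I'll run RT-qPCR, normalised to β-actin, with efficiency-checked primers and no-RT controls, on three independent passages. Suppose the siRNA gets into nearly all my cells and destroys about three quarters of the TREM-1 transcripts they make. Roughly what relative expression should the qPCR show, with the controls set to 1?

The simple expectation is about 0.25, since a quarter of the transcripts remain. Allowing for a few untransfected cells nudges that up: if 95% take up the siRNA, you get 0.95 × 0.25 + 0.05, or about 0.29.

What could undo that is the control. Those wells get only medium, while the test wells get lipid and duplex RNA, and these are macrophages in which TREM-1 rises with inflammatory stimulation. If transfection itself doubled TREM-1 transcription, destroying three quarters would leave you at 0.5.

Is that much induction likely here? Assuming about 2 ml per well, you have roughly 20–25 nM siRNA with a standard amount of RNAiMAX. Stealth duplexes are chemically modified to limit innate immune activation, and the classic strong inducers of TREM-1 are bacterial products such as LPS, which you aren't adding. Both groups share the wash and refeed. Any effect of transfection should therefore be modest, and even a 20% rise would only move 0.25 to 0.30, about a quarter of a cycle and within ordinary variation between passages. A non-targeting siRNA will matter when you attribute high-glucose responses to TREM-1, but its absence is unlikely to shift this number much.

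So the simple reading holds. Expect relative expression of roughly 0.25 to 0.3, with TREM-1 coming up about 1.7 to 2 cycles later in the siRNA wells after normalising to β-actin.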